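Dear Tomas,

It is easy to conclude that a therapeutic adenovirus cannot enter mouse tumour cells when they neither glow with its reporter nor die. That can be quite wrong. The virus may enter, switch on its early genes and go no further, and staining a blot for an early protein reveals it.

A colour test for bacterial DNA in food invites the same mistake. The dye responds to acid released as DNA is copied, and a feeble reaction can yield copies with too little acid to change it. Each method watches the end of a chain, so partial progress looks like none.

I thought of both on reading your proposal.

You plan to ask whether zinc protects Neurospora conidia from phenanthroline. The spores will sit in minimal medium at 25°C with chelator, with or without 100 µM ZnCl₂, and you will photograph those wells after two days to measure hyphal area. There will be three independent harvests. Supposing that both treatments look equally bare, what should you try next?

Your chain runs from survival through germination to hyphae, and the camera measures its end. Zinc might secure the first link alone, leaving a spore as inconspicuous as the stalled infection or the unchanged tube. You would then dismiss a protective metal, or raise its dose until it precipitated or became toxic. Those other cases call for a different detector, but you may only need to let the chain finish.

Chytrid zoospores can be kept alive by metal without growing in the chelator. I only suspect this of your conidia, so keep the bare plates and find out. After the end-of-exposure photographs, move every well into ordinary medium without chelator or extra zinc, spinning down and returning loose spores. Chytrids get about four more days, but photograph your faster fungus daily. Better regrowth than in identically handled chelator-only wells would show protection. If both recover equally, raise the chelator, and if neither does, lower it or shorten the exposure.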